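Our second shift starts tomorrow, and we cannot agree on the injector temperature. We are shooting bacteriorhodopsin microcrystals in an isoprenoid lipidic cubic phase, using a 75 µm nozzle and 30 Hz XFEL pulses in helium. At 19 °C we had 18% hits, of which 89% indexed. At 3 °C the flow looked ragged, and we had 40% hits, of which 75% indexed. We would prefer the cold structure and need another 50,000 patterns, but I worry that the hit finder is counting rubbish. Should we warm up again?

You should probably stay cold. The percentage of hits indexed is misleading here, since your yield per recorded frame has gone from 16% to 30%.

The ragged flow may be the reason. Warm cubic phase is cut off regularly by the pulses, whereas colder, stiffer material can extrude thicker and accumulate in lumps. Each shot then passes through more lipid and catches more crystals, sometimes several together. The evidence behind this is narrow, with stiffening and overlaps largely inferred, so check it tonight.

1. Verify the phase range. Some isoprenoid lipids remain cubic to around 0 °C, but you are near that limit. If the matrix has crystallized, the argument fails.

2. Measure the stream where the beam strikes it, using footage taken during exposure. Offline extrusion misses much of the effect. Lumps vary greatly, so average dozens of diameters at each temperature, then form r = cold mean/warm mean.

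3. Predict the hits. For randomly scattered crystals, your warm run gives λ = −ln(1 − 0.18) = 0.20 per shot, and the cold estimate is 1 − exp(−rλ). A doubled diameter would give about 33%. The model is crude, so use your observed rate for planning.

4. Test the indexing loss. At hit fraction H, the proportion of hits with exactly one crystal is −(1 − H)ln(1 − H)/H. That is 90% warm and 77% cold, very near what you index. A large shortfall would have suggested false hits or damaged crystals.

5. Budget from overall yield. You need 50,000/0.30, or about 167,000 frames, which takes roughly 93 minutes of steady running. Multiply by your flow rate for sample volume. Try multi-lattice indexing before diluting, because single-crystal yield keeps improving until about 63% hits.

6. Examine quality. Look for overlapping lattices among rejected hits, and compare resolution and signal-to-noise using the same number of patterns from each run. A diffuse band near 4.6 Å indicates fluid chains without proving a cubic phase, while sharp wide-angle rings reveal ice or crystalline lipid.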